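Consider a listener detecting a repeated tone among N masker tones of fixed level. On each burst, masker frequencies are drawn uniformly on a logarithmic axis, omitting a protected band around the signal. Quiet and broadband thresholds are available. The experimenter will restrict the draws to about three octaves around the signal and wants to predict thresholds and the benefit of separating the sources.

With W usable octaves, density is N/W. Nearby energy therefore rises by 10 log10(W_old/W_new), about 4 dB when five octaves become two.

Now write threshold as Q + M, where Q is the quiet threshold and M is masking. Adding only the density term assumes that segregation stays equally easy. Broad scattering often leaves M small, but confinement largely removes that advantage. Threshold then approaches R, the reference measured with the same count, level and timing and all tones within a third of an octave of the signal. This step is empirical, and its mechanism is unknown.

Thus, measure R and predict a shift of R − (Q + M_old). Lacking R, set staircases for roughly 20 dB. Larger M_old implies a smaller shift, so listeners converge, and already strong maskers, such as those fixed across bursts, change less.

Release, the co-located minus separated threshold, cannot much exceed M. Narrowing therefore permits much greater release without ensuring it, so compute it within each range.

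Support is limited and covers only sparse tones. Verify by interleaving both ranges within listeners.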